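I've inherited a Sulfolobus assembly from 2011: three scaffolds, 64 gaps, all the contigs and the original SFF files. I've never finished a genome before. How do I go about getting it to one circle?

If the strain or good DNA is still available, I'd resequence it with Nanopore or PacBio HiFi. A Sulfolobus genome is only about 2.2 to 3 Mb, and 50 to 100x coverage assembled with Flye will usually give one circle for much less than 64 PCRs and their sequencing. Extract gently and aim for reads above 10 kb to span the insertion sequences that probably cause most of your gaps. Use the stock closest to the 2011 culture, because those elements move.

If you only have the old data, first reassemble the SFF files in Newbler, if you can get it, with the -scaffold option and ACE output. Otherwise, convert them with sff_extract and use MIRA. Compare the result with your inherited scaffolds and a finished relative in Mauve. Treat the relative's order as a suggestion, since rearrangements are common.

Next, sort the gaps by cause. Contigs at twice the usual depth or more are probably collapsed repeats and belong in several places. Place them using the contig graph and mate pairs. Newbler contigs can overlap, so BLASTN the gap-facing 1 kb of each flank against all contigs before joining, and count each overlap once. A repeat contig's tip may belong to just one of its loci and mismatch at the others. Accept local overlaps above about 95% identity despite such a tip, and trim it in favour of the unique flank. Then assemble each gap locally from reads anchored in its unique flanks. Inspect the joins in Consed or Gap5, and log the evidence for each.

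Whatever remains needs DNA. Design primers in unique sequence 200 to 300 bp from each gap, amplify, and Sanger sequence both ends, walking across longer products. To order the three scaffolds, test outward-facing primers from all six ends in the twelve combinations between scaffolds. Check first whether a small scaffold is a plasmid. Without DNA, you may have to settle for an improved draft.

By either route, map the reads back and look for even depth and consistent support across every join, including the one closing the circle. Polish with Illumina reads if you're keeping the 454 sequence, since its homopolymer errors create false frameshifts. Finally, trim any duplicated end overlap, rotate to match a relative's start, and reannotate.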